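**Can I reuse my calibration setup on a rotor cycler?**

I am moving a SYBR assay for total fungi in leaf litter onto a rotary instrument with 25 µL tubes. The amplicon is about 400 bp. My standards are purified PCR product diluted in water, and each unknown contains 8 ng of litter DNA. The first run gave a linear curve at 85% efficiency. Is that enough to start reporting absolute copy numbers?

**Best answer:** Not yet. Long amplicons can amplify less efficiently in nearly DNA-free tubes like your standards, inflating sample counts despite a good calibration line. Add non-target DNA lacking primer sites to the entire master mix at 0.05 ng/µL final, which is 1.25 ng per tube. Then use LinRegPCR on raw fluorescence to estimate baselines and fit log10 signal against cycle over four to six exponential cycles. Each tube's percent efficiency is 100 × (10^slope − 1). Standards and unknowns should agree. Evidence is limited and mixes vary, so compare with and without carrier.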